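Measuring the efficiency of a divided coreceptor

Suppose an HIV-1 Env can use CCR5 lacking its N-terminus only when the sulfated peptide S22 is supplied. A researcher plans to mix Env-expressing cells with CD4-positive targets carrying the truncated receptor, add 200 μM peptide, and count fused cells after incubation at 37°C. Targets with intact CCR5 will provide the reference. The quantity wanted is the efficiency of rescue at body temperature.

Direct coculture is the correct design. When the aim is to obtain strong rescue, going straight to 37°C can cost signal: some peptide-dependent fusion, with one Env at least, rises severalfold after 2 h at 27°C with S22 present throughout. Here, however, efficiency at body temperature is itself the quantity sought, and a cool hold would change it. Even a low value would be a valid answer. Combine cells and peptide at 37°C, subtract the no-peptide background, and report fusion relative to intact CCR5 incubated in the same way.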